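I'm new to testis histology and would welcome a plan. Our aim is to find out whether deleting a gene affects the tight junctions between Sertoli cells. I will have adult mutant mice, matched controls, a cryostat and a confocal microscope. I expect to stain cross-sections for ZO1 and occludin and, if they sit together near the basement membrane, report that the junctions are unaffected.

A quick report of "unaffected" could describe a badly leaking barrier as normal. Adult claudin-11 knockouts show that very staining in mouse testis sections, although tracers pass through and ZO1 appears in pieces in whole-mounted tubules. You'll need to find out whether your mutant behaves similarly.

1. Use a few mice of each genotype, matched for age. Section one testis for ZO1 and occludin. Include JAM1 and claudin-3, because in claudin-11 knockouts ZO1 overlaps less with the former and no longer with the latter.
2. Tease apart the other testis, treat briefly with collagenase, fix, and stain the uncut tubules for ZO1.
3. Project confocal stacks of the near wall and score cell outlines with genotypes hidden.

If controls look fragmented, repair your preparation before interpreting anything. If only mutant whole mounts do, stop judging continuity from cross-sections. If both mutant views are abnormal, sections can screen for that defect. If both are normal, write "continuous ZO1."

Finally, inject sulfo-NHS-LC-biotin between the tubules of separate fresh testes. Add "sealed to this tracer" only if it goes no farther than the junctions.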